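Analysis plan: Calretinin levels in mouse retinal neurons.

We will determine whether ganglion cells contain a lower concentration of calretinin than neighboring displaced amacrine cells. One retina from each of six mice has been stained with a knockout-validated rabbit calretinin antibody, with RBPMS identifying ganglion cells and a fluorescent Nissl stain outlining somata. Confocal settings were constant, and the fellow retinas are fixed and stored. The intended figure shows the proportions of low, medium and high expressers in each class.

Any claim about expression will require the same result from two antibodies. A specific antibody can still underlabel one neuronal class, and neither extra mice nor tertile cutoffs would repair the resulting order. How often this happens is unknown, so we will check directly.

Fellow retinas will receive titrated rabbit and goat antibodies, preferably against different epitopes, with single-antibody and fluorophore-swap controls. Within Nissl outlines, we will measure background-subtracted means R and G. Each clearly labeled cell will receive the score d = log2(R/median R) − log2(G/median G), with medians taken per field. We will examine d against class and soma area, estimating intervals across mice. Classes one unit apart indicate twofold disagreement.

Tertiles will be assigned per antibody and cross-tabulated. The class difference will be accepted only if both antibodies give the same direction and their discrepancy is small relative to that difference.

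Conflicting results will remain separate pending mass spectrometry of sorted cells. Meanwhile, we will report labeling intensity for each named reagent and state that detection could explain the difference.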